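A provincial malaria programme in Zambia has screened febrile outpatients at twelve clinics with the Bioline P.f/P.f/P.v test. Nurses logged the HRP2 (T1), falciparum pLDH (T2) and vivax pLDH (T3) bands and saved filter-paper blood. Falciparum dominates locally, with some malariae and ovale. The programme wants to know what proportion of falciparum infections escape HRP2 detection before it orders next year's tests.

Enter every T2-only result as "malaria positive, species unresolved", and admit it to the deletion analysis only after PCR confirms falciparum. Treatment should proceed promptly and cover possible falciparum.

The reason follows from who produces this pattern. Let F, M and O count detectable single-species falciparum, malariae and ovale infections. If a fraction d of falciparum shows only T2, it contributes dF results. Because T2 can also recognise the other two species' pLDH, they contribute about 0.86M + 0.8O, using provisional coefficients. Hence:

Falciparum share of T2-only results = dF / (dF + 0.86M + 0.8O).

Suppose F = 600, M = 50, O = 25 and d = 0.03. The share is 18/81, roughly a fifth. Calling all 81 falciparum makes the apparent HRP2-negative proportion 81/663, or 12%, when the truth is 3%. Most of two uncommon species easily outnumbers a sliver of the common one.

The coefficients rest on little evidence, and results elsewhere are mixed. Run four-species PCR on the saved blood, compare it with the bands, and substitute your own rates.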